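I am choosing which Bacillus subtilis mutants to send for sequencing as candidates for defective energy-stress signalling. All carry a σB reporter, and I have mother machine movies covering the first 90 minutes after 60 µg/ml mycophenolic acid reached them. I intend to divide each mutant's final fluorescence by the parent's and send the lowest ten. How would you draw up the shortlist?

Taking the final frame is customary, but yours comes before even the parent is half induced, so the shortlist would largely reflect baseline differences. Mycophenolic acid needs roughly 190 minutes for half-maximal signal and then stays high, unlike 40 µM CCCP, whose transient response takes about 20. Record again for at least 10 hours. Find where the parent remains above 90% of its full rise, probably after six to eight hours, and check that the mutants have levelled off. Average four to six frames there, subtract each lineage's baseline, and rank those values.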